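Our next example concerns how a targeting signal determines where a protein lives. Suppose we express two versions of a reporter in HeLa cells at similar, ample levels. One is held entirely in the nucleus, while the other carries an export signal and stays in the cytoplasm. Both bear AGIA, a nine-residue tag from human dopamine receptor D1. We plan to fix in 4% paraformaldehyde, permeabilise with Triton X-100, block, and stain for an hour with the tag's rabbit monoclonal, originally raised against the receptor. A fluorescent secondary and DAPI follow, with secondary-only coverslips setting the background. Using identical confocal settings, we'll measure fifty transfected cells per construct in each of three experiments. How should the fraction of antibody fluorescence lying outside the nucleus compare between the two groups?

We should find a much larger fraction of the fluorescence outside the nucleus with the exported reporter. Most of its signal will fill the cytoplasm around a dim nucleus, whereas the nuclear version will overlap DAPI and leave only a small fraction outside. Paraformaldehyde holds each protein where it was, and Triton gives the antibody access to both compartments, so the staining follows the targeting signal.

Since the tag comes from a human protein, we might wonder whether the antibody will also stain the cells' own D1 receptor, or something resembling it. Our secondary-only coverslips would not reveal that. To spoil the comparison, however, such staining would have to rival the signal from an amply expressed reporter. D1 is chiefly a receptor of neurons and a few other specialised cells, and we expect little or none in HeLa. Incidental binding of a monoclonal to other proteins should likewise be faint after blocking. Both groups also share the same cells, stain and settings, so any such background would nudge the two fractions slightly towards each other without coming close to erasing the gap.

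Expressing the result as a fraction within each cell largely cancels differences in brightness, although blur at the nuclear boundary will keep us from measuring exactly zero or one. In all three experiments, we should see two well-separated groups, with the extranuclear fraction low for the nuclear reporter and high for the exported one.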